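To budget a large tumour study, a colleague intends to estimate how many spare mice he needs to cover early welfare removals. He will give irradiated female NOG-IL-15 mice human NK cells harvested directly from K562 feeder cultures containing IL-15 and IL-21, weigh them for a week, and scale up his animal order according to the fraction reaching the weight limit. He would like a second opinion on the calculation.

He risks buying mice to cover a preventable problem. Cells harvested that way bring on a brief weight loss at 24–48 hours, and its severity varies so much by donor that his fraction may not carry over to the next batch. He should wash the cells and omit every cytokine for the final 2–4 days, which averts the loss at no cost to engraftment.

Other labs' experience is mixed, so his pilot should compare weight and engraftment between rested and unrested cells from one flask. Unless resting fails, he should adopt it and budget from the rested group.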